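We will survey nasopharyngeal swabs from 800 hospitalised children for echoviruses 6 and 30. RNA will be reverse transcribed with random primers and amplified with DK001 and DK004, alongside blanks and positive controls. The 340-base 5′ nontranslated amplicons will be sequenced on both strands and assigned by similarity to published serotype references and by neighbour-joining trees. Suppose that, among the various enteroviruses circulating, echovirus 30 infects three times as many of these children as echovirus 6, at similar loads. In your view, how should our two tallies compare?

Let's put some illustrative numbers on the board: 30 children with echovirus 30 and 10 with echovirus 6. The primers target conserved sites and the loads are similar, so we expect similar detection. Amplification bias would need to push many samples below the detection limit to spoil the ratio, and a PCR plateau is harmless because we count children. So far, we still have about three to one.

Now we have to name each sequence. Serotype is determined by the capsid, but our 340 bases lie outside it. Both viruses belong to Enterovirus B, whose members recombine frequently, exchanging 5′ nontranslated regions between serotypes on a timescale of years. Many prototype references date from the 1950s, so we are looking across many opportunities for exchange.

Let's also compare distances. VP1 differs between serotypes by more than about 25%, leaving a usable gap from variation within a type. In our fragment, differences of very roughly 5 to 15%, or 17 to 50 bases, can occur both within and between types. A current echovirus 30 may therefore match another echovirus or a coxsackievirus B best, while other types can land in either of our tallies. A whole outbreak lineage could be mislabelled together. Blanks, two-strand reads and prototype controls would all look fine.

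So we cannot expect three to one. The tallies will be unreliable, probably with many infections misassigned or unresolved, and could be equal, reversed or zero. We should keep this PCR as a screen, then type the enterovirus positives by VP1 sequencing, using a seminested assay on the existing RNA. Those tallies should approach three to one.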